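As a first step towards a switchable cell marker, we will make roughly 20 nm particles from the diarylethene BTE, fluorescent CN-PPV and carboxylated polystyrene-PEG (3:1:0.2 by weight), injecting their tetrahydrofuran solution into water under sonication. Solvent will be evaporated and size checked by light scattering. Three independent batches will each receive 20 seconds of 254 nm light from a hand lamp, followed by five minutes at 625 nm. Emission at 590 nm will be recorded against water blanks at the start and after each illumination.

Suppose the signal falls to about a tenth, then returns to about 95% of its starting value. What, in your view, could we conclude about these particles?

The interpretation rests on how the two active components interact. Ultraviolet light converts open BTE into its closed form, whose broad visible absorption overlaps CN-PPV emission near 590 nm. With BTE in excess inside a small particle, most polymer excitations lie close enough to a closed molecule to be quenched by energy transfer. Red light reopens the ring and removes the acceptor. A fall followed by recovery is therefore the expected behaviour.

One alternative is that 254 nm light simply bleaches the polymer. To explain the result, bleaching would have to account for much of the 90% loss, yet red light would not repair destroyed chromophores. Recovery to 95% limits permanent damage and incomplete reopening together to about 5% of the starting signal.

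Another possibility is that closed BTE merely absorbs excitation or emitted light in the cuvette, which water blanks would not correct. A tenfold fall from this alone would require an added absorbance of about one along the effective light path, meaning a strongly coloured suspension. That is unlikely at ordinary fluorescence dilutions. Both components are also very hydrophobic and precipitate together from the same solution, which favours the close contact needed for quenching.

The reasonable conclusion is that the particles work as a reversible fluorescence photoswitch in water, turning off under ultraviolet light and on under red light, with about tenfold contrast and 95% recovery over one cycle. Energy transfer to closed BTE is the likeliest mechanism. This is a successful first step towards the marker, with repeated cycling, persistence of the off state and performance on cells as the next things to measure.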